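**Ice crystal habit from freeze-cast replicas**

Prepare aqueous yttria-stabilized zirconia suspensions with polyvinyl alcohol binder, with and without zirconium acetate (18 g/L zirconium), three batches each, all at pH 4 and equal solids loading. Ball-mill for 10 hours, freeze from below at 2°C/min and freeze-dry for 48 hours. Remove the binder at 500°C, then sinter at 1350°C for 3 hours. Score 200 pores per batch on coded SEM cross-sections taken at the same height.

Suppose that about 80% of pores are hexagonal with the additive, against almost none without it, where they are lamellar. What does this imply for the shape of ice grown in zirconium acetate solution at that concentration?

Each pore begins as an ice crystal that pushes particles aside. Sublimation empties it, binder removal clears the organics, and sintering shrinks the walls, while the acetate's zirconium remains as a little extra oxide. Firing can round corners, but it cannot plausibly turn lamellae into hexagons, and the controls undergo the same treatment.

The more serious possibility is that zirconium acetate adsorbs during milling and acts only by changing particle packing. The dose is about 0.2 M zirconium. Assuming roughly 500 g/L of powder at 10 m²/g, a monolayer would take up roughly 0.01 to 0.03 M, leaving most dissolved and available to the ice. Altered dispersion could change pore size or wall texture, but flat faces meeting at about 120° reflect the symmetry of ice, which particle aggregation alone would hardly produce. Matched pH also removes a major source of dispersion differences.

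The result therefore implies that zirconium acetate at this concentration makes ice grow with faceted, hexagonal cross-sections, most likely as columns whose prism faces advance slowly. Hexagonal faceting should also occur in particle-free solution near pH 4, although crystal dimensions and the 80% proportion depend on the freezing conditions.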